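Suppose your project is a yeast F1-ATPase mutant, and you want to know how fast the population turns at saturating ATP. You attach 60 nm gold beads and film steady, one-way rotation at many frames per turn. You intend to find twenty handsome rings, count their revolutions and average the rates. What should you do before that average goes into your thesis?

In the wild-type yeast assay, that recipe gives a maximum speed about 20% below choosing and measuring beads spectrally. Should that carry over, your mutant would look too sluggish.

So compute each single bead's power spectrum of x + iy, and read speed from the peak in forward minus reverse power. First compare counted and spectral speeds on your rings. If they differ, examine center crossings, pauses and frame rate. Then compare rings with all other rotors, using spectra for both. Switch to spectra if the rings are slower. If both comparisons match, keep counting.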